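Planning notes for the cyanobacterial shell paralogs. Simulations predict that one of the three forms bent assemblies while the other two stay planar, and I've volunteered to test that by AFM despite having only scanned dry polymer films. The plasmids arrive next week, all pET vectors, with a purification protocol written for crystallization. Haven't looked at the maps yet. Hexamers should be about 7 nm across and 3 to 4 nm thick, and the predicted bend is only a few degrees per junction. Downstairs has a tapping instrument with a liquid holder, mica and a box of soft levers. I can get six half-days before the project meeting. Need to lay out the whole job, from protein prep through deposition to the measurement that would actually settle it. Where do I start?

Start with the plasmid maps, and plan to keep the His tag and linker even if the protocol removes them. Direct adhesion to mica can flatten curved sheets, whereas a positively charged tag probably tethers them loosely enough to bend.

1. This week, check that all three carry the same tag and linker, ideally C-terminal and clear of the hexamer edges. Book liquid training, arrange EM time and get predicted shapes from the simulations. At 3 degrees per 7 nm, the radius is about 130 nm, so a 50 nm patch should dome or dish by roughly 2 nm.

2. Express all three in BL21(DE3), skip tag cleavage and finish with size exclusion. Crystallization protocols favour unassembled protein, so check pellets and void fractions before discarding them, then freeze small aliquots near 1 mg/mL.

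3. Session one is for learning on a predicted planar paralog. Use phosphate or MES at pH 6.5, where histidines gain charge, with 100 mM NaCl and no magnesium. Deposit 50 to 100 ng (about 2 µL at 25 to 50 µg/mL) on fresh mica for 15 to 30 minutes in a humid chamber, then add buffer, keeping it wet throughout. Use a 0.1 N/m lever, 1 to 2 nm amplitude and the highest setpoint that tracks.

4. Sessions two and three are for finding one buffer that gives separate islands of all three. If nothing binds, lower the pH by half a unit or add a little protein. Try magnesium last, since it may hide curvature.

5. Sessions four and five are for measuring at least 30 islands per paralog, ideally across two preps, at about 1 nm per pixel. Session six is spare, or for checking that bending survives a different linker.

6. Flatten images on bare mica only, then plot centre-to-edge height against patch width, measuring each dish separately if an island contains several. Constant curvature makes that rise grow with width squared, whereas a second layer gives a 3 to 4 nm step.

A consistent radius in only the predicted paralog, unchanged by scan direction or tip, would settle it in favour of bending under these conditions. Tethering may not preserve every bend, so if all three look flat, weaken adsorption and check solution assemblies by cryo-EM before calling the simulation wrong.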